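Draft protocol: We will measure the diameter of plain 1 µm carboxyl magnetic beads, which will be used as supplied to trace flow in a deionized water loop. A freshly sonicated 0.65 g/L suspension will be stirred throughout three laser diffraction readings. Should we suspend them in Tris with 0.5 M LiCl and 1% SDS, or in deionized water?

Comments: Dense beads raise the worry of settling, but continuous stirring covers that.

A subtler issue is that every object is taken for one bead, and unresolved groups always look like fewer, larger individuals. Fish spotters probably create that pattern when they log several distant schools as one sighting.

For this to affect sizing, something must hold beads together. RNA-loaded oligo(dT) beads reach 3–6 µm within minutes in stirred water, probably through their RNA, while staying near 1.1 µm in the salt and SDS buffer. Yours carry neither RNA nor oligo(dT), and are not standing in for beads that do. Plain carboxyl beads stay single in water, which is also where you will use them.

1. Suspend the beads in deionized water at 0.65 g/L.
2. Sonicate and stir as drafted.
3. Report the average reading as the bead diameter.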